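When only large doses of a sphingosine kinase 1 inhibitor affect cells, it is tempting to credit another target. But the culture serum contains the kinase's lipid product, and may be sustaining cells whose own production is fully blocked.

Similarly, the human channel TRPM2 seems permanently inactivated after a nominally calcium-free wash. A stronger calcium binder restores some activity, probably because traces of calcium were holding it shut. In each case, something thought withdrawn may still be arriving.

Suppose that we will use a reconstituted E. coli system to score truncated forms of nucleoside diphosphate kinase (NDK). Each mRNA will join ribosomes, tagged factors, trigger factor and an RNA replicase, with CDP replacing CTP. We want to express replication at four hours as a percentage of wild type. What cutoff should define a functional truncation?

Any cutoff presumes that losing the function removes the input, which fails when there is a second provider. Like the serum or wash, the mixture can provide it, here as host NDK. Dead truncations would support replication, and essential regions would be judged expendable.

No binding agent is called for in this case. Drop trigger factor, which translation can spare and which can retain high NDK activity despite stringent repurification. Run the remaining proteins over two stringent affinity columns, and wash ribosomes twice with 0.33 M KCl and 1% Triton X-100. Anticipate reduced yield, verify that wild type clearly exceeds the no-mRNA control, and set the cutoff above that control's scatter.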